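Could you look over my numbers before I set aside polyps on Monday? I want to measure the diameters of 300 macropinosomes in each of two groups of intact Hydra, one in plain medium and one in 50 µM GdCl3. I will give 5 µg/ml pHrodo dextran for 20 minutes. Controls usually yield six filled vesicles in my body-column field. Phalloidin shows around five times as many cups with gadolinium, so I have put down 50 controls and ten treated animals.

Please set aside 50 treated animals as well. Ten would probably give you about 60 vesicles to measure.

Gadolinium at this dose does enrich cups in intact polyps, but filled macropinosomes show no detectable rise with your pulse. Phalloidin catches cups whether or not they ever seal, so lingering or abortive ones can inflate its count. Here is the plan I would follow.

1. Size both groups from control cargo, using 300/6 = 50 animals and keeping your field area fixed.
2. Pulse the groups side by side, wash, relax them in 2% urethane and image straight away, as urethane is cytotoxic.
3. Treat the early runs as a pilot, with at least three independent preparations of about ten animals per condition. Nest animals within preparations, and shrink the treated group only if its vesicle yield is higher. Published support is thin enough that a small effect is possible.
4. Tally vesicles after the first treated batch. If cups are abundant but cargo is not, film both together to score closure, and use a pH-insensitive dextran to look for poorly acidified vesicles.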